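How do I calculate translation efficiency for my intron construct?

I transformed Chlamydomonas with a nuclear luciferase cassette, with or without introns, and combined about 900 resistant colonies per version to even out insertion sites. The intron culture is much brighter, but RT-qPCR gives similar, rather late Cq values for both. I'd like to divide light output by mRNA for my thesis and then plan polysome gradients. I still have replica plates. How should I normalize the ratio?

Dividing pooled activity by pooled mRNA is the usual move, but your denominator may be mostly background. The share of resistant colonies that express runs from under 5% to about 80%, and is often low. Think of the signal as f × m + b: fraction expressing times their mean level, plus background. When b dominates, RNA looks flat however many colonies you combine, while a sensitive luciferase assay still sees a difference. Your ratio would credit that to translation.

Get a usable RNA measurement first, by finding the expressers.

1. Pick about 160 colonies per version at random into 200 µL TAP in 96-well plates, and grow them for three days.
2. Read luciferase, subtract the untransformed parent and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Note the fraction above background.
3. If positives are scarce, choose the top five per version. That takes about 5/f colonies, so enlarge both screens equally if either falls short.
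4. Grow those clones separately and assay them again, as expression can disappear quickly.
5. Combine equal cell numbers and make DNase-treated RNA. Each pool counts once, so replicate with independent transformations.
6. Take ΔCq as transgene Cq minus reference Cq. Subtract the intronless ΔCq to get ΔΔCq, then calculate 2^(−ΔΔCq).
7. Scrape together each version's remaining colonies, grow them overnight and read luciferase.

Present the fold change as a comparison of top expressers, with the fraction expressing and unselected activity alongside. Don't divide unselected activity by selected clones' mRNA. The screen also misses clones that make RNA without active enzyme.

Support for this warning is limited, the cause is unproven, and not every lab sees it. Check that your amplification is well clear of parental and no-reverse-transcriptase controls, then compare RNA and activity in the same cultures. If they rise in proportion, you may have no translational effect to chase.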